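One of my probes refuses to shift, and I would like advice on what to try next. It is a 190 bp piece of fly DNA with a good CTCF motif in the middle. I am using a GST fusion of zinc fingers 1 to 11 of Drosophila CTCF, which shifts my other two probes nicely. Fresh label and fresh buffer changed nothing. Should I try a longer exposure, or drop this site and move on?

Keep the site and change the protein. Fly CTCF trimmed to its fingers sometimes fails on sequences that it binds when whole, which leaves your empty lane uninformative at any exposure. Put the complete open reading frame into your GST vector, since bacterial expression gives enough working protein for this assay. Verify an intact product (about 120 kDa by calculation), then test amounts around 0.2 µg. Accept a shift provided GST alone and an unrelated probe show none. Drop the site only if it never shifts while an established site does.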